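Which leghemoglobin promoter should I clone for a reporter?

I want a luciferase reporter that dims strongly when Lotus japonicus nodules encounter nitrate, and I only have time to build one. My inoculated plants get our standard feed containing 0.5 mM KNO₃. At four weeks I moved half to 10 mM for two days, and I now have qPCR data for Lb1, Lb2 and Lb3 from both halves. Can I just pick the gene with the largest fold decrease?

Best answer: Get a nitrate-free baseline before you clone. Nodules form well at 0.5 mM, yet two days at that concentration can remove roughly one to two thirds of a leghemoglobin transcript. The most sensitive gene loses the most in your controls, so your best candidate could look mediocre.

Raise a new batch without nitrogen for four weeks from inoculation. For the last two days, give separate groups 0, 0.5 or 10 mM KNO₃, and give a fourth 10 mM KCl to check for salt effects. Harvest them together, assay each gene individually, and normalize to two stable reference genes. Rank your candidates against the 0 mM group.

To see what a low background conceals, calculate f = 1 − (expression at 0.5 mM / expression at 0 mM). For the same treated endpoint, apparent fold repression equals true fold repression × (1 − f).

Don't use that f to rescue your existing ranking, because weeks of exposure may act differently from two days. A group kept on your standard feed throughout would tell you whether they do.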